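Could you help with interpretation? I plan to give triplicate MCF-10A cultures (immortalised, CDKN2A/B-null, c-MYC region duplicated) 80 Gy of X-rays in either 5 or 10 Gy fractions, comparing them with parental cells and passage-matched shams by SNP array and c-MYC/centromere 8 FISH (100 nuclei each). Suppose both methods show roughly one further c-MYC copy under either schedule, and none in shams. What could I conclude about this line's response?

MCF-10A already has extra c-MYC and lacks CDKN2A/B, so it may tolerate further gains more readily than normal breast epithelium. That would matter for extrapolating to normal tissue, but your question concerns this line. Parental cells establish the starting copy number, and the shams share both the genotype and the time in culture, so neither explains a gain confined to irradiated cultures.

You could conclude that 80 Gy, under either schedule, reproducibly leaves MCF-10A populations with about one additional c-MYC copy. Describe this as a low-level gain. The array boundaries and centromere 8 counts will show whether it is regional or whole-chromosome, and FISH will show what proportion of cells carry it.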